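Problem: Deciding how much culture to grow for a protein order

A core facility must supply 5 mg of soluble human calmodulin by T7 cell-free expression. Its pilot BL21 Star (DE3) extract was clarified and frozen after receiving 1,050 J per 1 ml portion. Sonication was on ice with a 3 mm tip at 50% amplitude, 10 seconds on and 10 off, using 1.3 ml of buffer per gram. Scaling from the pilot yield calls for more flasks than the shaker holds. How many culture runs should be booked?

Settle the extract protocol before booking, because the pilot probably understates what the cells can supply. Its dose of 1,050 J/ml is nearly twice the optimum of about 540 J/ml. At the optimum, this strain can go straight into the freezer after clarification. At double the energy it loses activity, which an extra incubation, known as run-off, helps restore. Scaling the pilot directly builds that avoidable loss into the schedule.

1. Harvest small cultures in exponential and stationary phase. Sonicate portions of each at 270, 540, and 1,070 J/ml.

2. Add DTT to a final 3 mM, then spin for 10 minutes at 4°C and 12,000 × g.

3. Halve each supernatant. Flash-freeze one half immediately. Warm the other at 37°C for an hour, spin it again, and freeze its supernatant. You now have twelve extracts. Crossing the factors matters, because trying run-off at only one energy hides the reversal.

4. Run three calmodulin reactions per extract for 20 hours at 30°C, and quantify soluble product. A GFP substitute could select the wrong extract.

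5. Calculate the yield ratio with and without run-off for every dose and harvest, and test the interaction between energy and run-off by ANOVA. Expect a benefit at the highest dose, although 540 J/ml without run-off will usually be best overall.

6. Remake the best extract from a separate culture. Record its yield and the volume of extract obtained per liter of culture.

7. Calculate liters needed as 5 mg ÷ (soluble mg per ml of extract × ml of extract per liter × fraction recovered in purification). Divide by the shaker's capacity in liters and round up to get the number of runs.

Do not simply multiply the pilot yield by an assumed improvement. The amount recovered is too uncertain for budgeting. During production, keep sonicating in 1 ml portions so that the calibration still applies.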